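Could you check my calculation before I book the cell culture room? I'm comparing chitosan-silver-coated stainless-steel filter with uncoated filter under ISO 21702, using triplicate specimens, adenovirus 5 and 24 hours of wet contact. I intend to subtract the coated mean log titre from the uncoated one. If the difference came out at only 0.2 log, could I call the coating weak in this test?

Yes, you could. That reading becomes unsafe when the bare material already removes most of the recoverable virus, as steel filter does with coronavirus OC43, which drops about 4.5 log in a wet day. You are using adenovirus, which loses only around 1 log on that filter, so plenty remains for a good coating to act on.

Keep your triplicates and the usual controls, and calculate uncoated minus coated in mean log₁₀ titre per cm². If you get 0.2 log, report weak activity against adenovirus 5 under these conditions.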